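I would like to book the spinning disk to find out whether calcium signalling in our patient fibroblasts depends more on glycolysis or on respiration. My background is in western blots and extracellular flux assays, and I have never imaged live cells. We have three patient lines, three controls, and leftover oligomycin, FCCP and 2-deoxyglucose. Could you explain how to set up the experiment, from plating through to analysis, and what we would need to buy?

I would measure the calcium response to one agonist after blocking glycolysis, respiration or both. Book a pilot with one control line first. Buy Cal-520 AM, Pluronic F-127, anhydrous DMSO, histamine, ionomycin and eight-well glass-bottomed chambers. You also need glucose-free, HEPES-buffered saline containing calcium.

Plate about 10,000 cells per well two days ahead, aiming for 70% confluence at matched passages. Load with 3 µM dye and 0.02% Pluronic in saline with 5.5 mM glucose for 45 minutes at 37 degrees, then wash and rest for 20 minutes.

Treat for 10 minutes with vehicle, 1 µM oligomycin, 10 mM 2-deoxyglucose replacing glucose, or both inhibitors. Include 1 mM pyruvate throughout to fuel respiration, match the solvent, and stagger wells to equalise exposure. Save FCCP for later, because it also blocks mitochondrial calcium uptake.

Image at 37 degrees with a 20x objective, low 488 nm power and one frame per second. Record one minute of baseline, gently add histamine, record five minutes, and finish with 5 µM ionomycin to confirm that silent cells were loaded. In the pilot, try 1 to 100 µM histamine and choose a submaximal dose, switching to bradykinin if responses are poor. Include a buffer-only addition, since pipetting can trigger calcium signals.

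In Fiji, outline about 30 cells per well, subtract background and divide the fluorescence change by baseline. Compare peak, area and percentage responding against each line's vehicle. Run duplicate wells on three days, with patients and controls together, remembering that your sample size is three lines per group.

Greater suppression by oligomycin suggests reliance on respiration, and by 2-deoxyglucose, glycolysis. An effect only with both means either can compensate. A parallel luminescent ATP assay is worth buying to confirm this.

Oligomycin can also raise reactive oxygen species (ROS), which can dampen calcium oscillations in smooth muscle, though fibroblasts may differ. If it suppresses your response, measure total ROS and repeat the treatments with the mitochondrial antioxidant MitoTEMPO at 10 µM before attributing the effect to ATP. Recovery suggests that ROS contribute.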